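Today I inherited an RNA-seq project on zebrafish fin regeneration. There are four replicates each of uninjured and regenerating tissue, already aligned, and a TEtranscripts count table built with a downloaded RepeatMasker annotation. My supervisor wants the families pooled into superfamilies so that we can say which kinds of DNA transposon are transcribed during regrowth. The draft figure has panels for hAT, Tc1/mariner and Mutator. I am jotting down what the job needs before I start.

I should confirm each family against its superfamily's transposase catalytic domain before pooling any counts. The names in my table came from RepeatMasker, which copied them from a library. A misnamed consensus sends all its reads to the wrong panel in every replicate, so good agreement and small p-values would give me no warning. Mutator comes first, because the zebrafish entries under that name in Repbase have lacked a recognisable Mutator-like (MULE) transposase.

This is my order of work.

1. I will trace the library release and retrieve the consensus for each family with reads.
2. I will search their six-frame translations against trusted transposases, covering diverse MULE clades and other superfamilies, especially the related hAT and P. No tested entry may serve as a reference. I will also withhold some divergent, known MULEs to see that my procedure accepts them.
3. I will add candidates to a curated DDE domain alignment using MUSCLE's profile alignment. This is the deciding step, since the three catalytic residues and the blocks around them must line up. Doubtful sequences that align go into a maximum-likelihood tree, and unalignable ones stay out.
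4. I will note structure as support only. Target site duplications of 8–11 bp suit a MULE, but inverted repeats vary greatly, and a zinc finger settles nothing.
5. I will leave families with no transposase unconfirmed, unless their termini and target site duplications connect them to one that passed.
6. I will run tBLASTn on the assembly with one transposase per known clade, vet new families likewise, and add those that pass to the annotation.
7. I will recount, pool the validated families, and list the rest separately.

The Mutator panel may become the words "none confirmed", with raw counts in a footnote. Those repeats could still be transcribed, and might even be decayed MULEs, but I would have no grounds for naming them so.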